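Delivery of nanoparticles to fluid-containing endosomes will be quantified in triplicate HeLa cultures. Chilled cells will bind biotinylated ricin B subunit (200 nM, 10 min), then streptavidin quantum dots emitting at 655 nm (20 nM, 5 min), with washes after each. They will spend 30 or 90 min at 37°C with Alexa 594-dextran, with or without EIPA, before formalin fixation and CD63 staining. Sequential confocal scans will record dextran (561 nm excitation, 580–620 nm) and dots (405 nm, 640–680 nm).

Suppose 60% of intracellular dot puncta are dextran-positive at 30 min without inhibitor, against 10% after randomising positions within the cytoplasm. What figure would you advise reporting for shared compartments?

I'll follow the dots first. They attach to ricin B on chilled cells, free dots wash away, and warming sends the bound ones inward. Some stay at the surface or recycle, but the count is of intracellular puncta, so those drop out. Ricin B binds galactose, whereas dextran is a glucose polymer, so I don't expect the dots to carry the marker in with them.

Next I follow their light. The 561 nm laser will excite the dots as well as Alexa 594, so sequential scanning alone doesn't prevent a dot from posing as dextran. It would still have to emit between 580 and 620 nm, though. A 655 nm dot has a narrow band, roughly 30 nm wide at half height, and the window closes 35 nm below its peak. I'd estimate leakage at around a percent or less, which might matter for an exceptionally bright cluster but is unlikely to make half of all puncta positive. In reverse, Alexa 594 is poorly excited at 405 nm. A dots-only sample at the same settings would readily confirm this.

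The dextran enters with the fluid and must then survive fixation and permeabilisation for CD63 staining. A non-fixable form would largely wash out, but this much punctate overlap suggests that it was retained, as the usual lysine-fixable form is. Partial loss, or vesicles holding too little to detect, would lower the score and would not create the excess over chance.

I would report that 60% of intracellular dot puncta were dextran-positive at 30 minutes without EIPA, alongside the 10% randomised baseline. If a single chance-corrected figure is wanted, it is (60 − 10)/(100 − 10), or about 56%. That supports substantial delivery to fluid-containing endosomes, expressed as a fraction of puncta at confocal resolution, without by itself identifying the entry route.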